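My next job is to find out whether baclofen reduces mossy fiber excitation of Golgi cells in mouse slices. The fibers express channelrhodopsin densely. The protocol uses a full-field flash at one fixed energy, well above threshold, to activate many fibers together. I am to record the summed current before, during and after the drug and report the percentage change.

Most people would simply hold the flash constant and compare averages. Is that enough? The trouble at this synapse comes when small, late currents near threshold are taken for a single fiber's strength. Labs differ on that, and I would check it with dim, plateau and dark trials if I needed unitary values. But my bright flash recruits many fibers, and I am only comparing their summed current with its own baseline. Curves for individual terminals would add nothing. I will keep the energy fixed, establish a steady baseline, apply baclofen and wash it out.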